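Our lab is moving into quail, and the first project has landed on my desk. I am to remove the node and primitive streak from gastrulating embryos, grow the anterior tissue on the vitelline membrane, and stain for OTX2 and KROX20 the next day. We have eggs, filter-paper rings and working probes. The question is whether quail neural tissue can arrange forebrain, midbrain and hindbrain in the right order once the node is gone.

Ordinarily one would cut out the midline and leave the rest inside a generous barrier, but this lets tissue movement masquerade as altered polarity. In chick, the separated neural halves fold independently, collide as they grow forwards and protrude backwards into the gap. The brain often ends up inverted, with OTX2 behind KROX20. My quail explants will have the same slot, so I should guard against the same movement.

I will start with staged embryos in filter-paper culture. My cut will pass just ahead of the node and any emerging axial mesendoderm, run back on both sides of the streak beyond the prospective neural plate, and angle outwards and backwards through the area opaca. I will discard the excised piece and clear yolk and saline from the explant and the membrane around it.

The next two actions decide the outcome. First, I will ease the sides together with an eyelash knife until they meet. Second, I will use a soldering iron at about 250°C to dot the membrane with small burns, encircling the explant close to its edge. A remote or incomplete ring would leave the extraembryonic tissue room to spread. After checking that the seam is still shut, I will note the orientation and incubate for about 24 hours.

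The evidence is only example movies and stains from chick, with both actions combined. I will therefore keep both, find a burn distance that holds quail tissue closed without scorching it, and use time-lapse to check healing and investigate reversals.

Intact embryos under equally tight confinement should pattern normally, and stage-matched explants retaining the node will test its contribution. Since young chick explants can lack KROX20, I will begin around HH5-6. Every explant gets a CHORDIN co-stain, with positives analysed separately. If the negatives show OTX2 ahead of KROX20, I can claim only that coarse patterning does not need the node after excision.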